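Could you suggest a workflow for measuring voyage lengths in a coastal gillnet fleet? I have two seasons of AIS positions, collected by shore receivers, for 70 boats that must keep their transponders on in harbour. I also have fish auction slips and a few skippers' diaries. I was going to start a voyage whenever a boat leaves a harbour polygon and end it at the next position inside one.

Expect some harbour visits to go unrecorded despite the rule. Your polygons would fuse those voyages, and merely flagging gaps leaves them fused. For each silence, compute spare time = gap − (d1 + d2)/v, using distances to harbour before and after, and transit speed v. Split when an inbound boat reappears outbound with time to have stopped. Tune thresholds per harbour against the diaries, since AIS coverage varies, and corroborate with auction slips. Finally, add d1/v to the last nearby fix for arrival, and subtract d2/v from the next for departure.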